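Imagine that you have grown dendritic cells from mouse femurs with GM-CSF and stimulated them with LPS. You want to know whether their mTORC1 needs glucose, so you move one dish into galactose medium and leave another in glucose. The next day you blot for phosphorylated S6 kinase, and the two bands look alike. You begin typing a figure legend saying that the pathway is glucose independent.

Those matching bands arise because galactose lets these cells respire enough to cover their energy needs. AMPK, the sensor that would shut mTORC1 down, stays off. You removed glucose without creating an energy shortage.

To answer your question, lower the glucose and add no other sugar. Activate for 8 hours, wash, and compare 10 mM with 0–2 mM glucose in medium with dialysed serum. About 20 hours later, check that the cells are alive and blot again. Now expect phosphorylated ACC, your AMPK marker, to rise and phosphorylated S6 kinase to fall.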